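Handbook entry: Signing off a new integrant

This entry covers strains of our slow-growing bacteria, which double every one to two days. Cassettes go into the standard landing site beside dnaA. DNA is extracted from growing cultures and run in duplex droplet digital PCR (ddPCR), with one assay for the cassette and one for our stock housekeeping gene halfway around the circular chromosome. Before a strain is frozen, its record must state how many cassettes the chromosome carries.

A site beside dnaA usually lies near the replication origin, which puts the stock gene near the terminus. Partly replicated chromosomes can then make one cassette read 1.3–1.7. Slow doubling is no safeguard, because replication may be slow too.

1. Choose a single-copy reference within about 10 kb of the cassette, outside the homology arms and absent from the vector. Neighbors are copied almost together, so the bias cancels.
2. Duplex it with the cassette assay. Calculate λ = −ln(negative droplets/total droplets) for each channel, since a droplet can hold several templates. Record λ_cassette/λ_neighbor.
3. Measure the empty landing site against that neighbor in replicate wild-type cultures at the same growth stage. This defines one copy, provisionally 1.0–1.2.
4. Measure neighbor/stock gene in both strains. This reveals the actual positional bias, which assumed fork speeds cannot do. The ranges above rest on limited evidence, so your controls take precedence.
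5. Test for backbone and extra insertions if cassette/neighbor repeatedly exceeds baseline. Confirm the structure by whole-locus PCR or sequencing, because a ratio gives only a count.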